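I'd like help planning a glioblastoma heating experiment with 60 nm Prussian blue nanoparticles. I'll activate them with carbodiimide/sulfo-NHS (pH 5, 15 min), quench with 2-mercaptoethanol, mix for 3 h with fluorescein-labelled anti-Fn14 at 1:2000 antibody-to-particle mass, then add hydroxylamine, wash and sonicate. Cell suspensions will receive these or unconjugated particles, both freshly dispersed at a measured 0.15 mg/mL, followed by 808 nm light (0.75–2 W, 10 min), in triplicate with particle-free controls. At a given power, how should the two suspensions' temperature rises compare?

If I imagine this comparison misleading me despite clean particle-free controls, the likely culprit is a change in the particles during conjugation. Those controls show background heating, but say nothing about whether equal particle masses still absorb equally.

I first suspect the antibody itself. At 1:2000, it is only 0.05% of the mass. A 60 nm particle weighs roughly 2 × 10^-16 g, so that is around one antibody for every two particles, at best. Neither protein nor fluorescein absorbs appreciably at 808 nm, and Prussian blue's broad absorption comes from charge transfer between iron centres throughout the lattice. Such sparse surface attachment cannot plausibly change it much. The low coverage could limit targeting, but bound and free particles heat a bulk suspension alike.

Next I consider the chemistry that only the conjugated batch sees. Mercaptoethanol and hydroxylamine can reduce Prussian blue towards its colourless form, and alkaline conditions can decompose it. To matter, a substantial fraction of the pigment would have to remain bleached at irradiation. Reduction is largely reversed in air once the reagents are washed out, and material lost during processing is compensated by matching the concentration afterwards. I think a large lasting loss is unlikely, provided the coupling and quench stay near neutral pH or below. Comparing the two final absorbances at 808 nm would reveal it easily.

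Finally, I wonder about aggregation and settling, but sonication and fresh dispersion leave little opportunity for that in ten minutes. Modest clumping would barely alter this kind of absorption.

I therefore expect essentially the same temperature rise from both suspensions at each power, probably within roughly 5–10%. Both should heat far more than the particle-free controls, with larger rises at higher power and curves that flatten as heat loss catches up. The antibody should give no bulk heating advantage or penalty.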